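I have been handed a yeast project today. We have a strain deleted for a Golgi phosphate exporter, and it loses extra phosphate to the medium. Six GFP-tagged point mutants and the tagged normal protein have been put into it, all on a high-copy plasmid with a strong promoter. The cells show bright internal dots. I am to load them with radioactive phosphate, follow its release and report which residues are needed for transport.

My first thought was to call any mutant with high release inactive. But an abundant, working exporter can lose as much phosphate as the deletion, probably because a little reaches the plasma membrane. Bright dots and rescued growth would not exclude that, so I could end up calling my best proteins dead.

The scoring has to happen at native expression. I will integrate each construct under the gene's own promoter, keep at least two isolates and compare their transcript levels with wild type. Then I will load them alongside wild type and the deletion, wash them cold and follow release into unlabeled phosphate medium. Fractional efflux is medium counts divided by medium plus cell counts. A return to the wild-type value means the variant works, and the tagged normal protein must pass first.

The plasmids belong in a separate experiment, in wild-type cells against empty vector, where a rise cannot mean failed rescue. I will check sulfate release for general leakage and look for faint GFP against a surface marker, since the surface route is only an inference.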